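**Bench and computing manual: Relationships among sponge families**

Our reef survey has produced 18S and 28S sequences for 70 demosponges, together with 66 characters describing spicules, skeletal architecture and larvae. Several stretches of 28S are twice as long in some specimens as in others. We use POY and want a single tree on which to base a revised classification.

Most people would first chop the genes at conserved motifs and submit every piece unaligned. However, the alignment can then bend toward the skeletal characters, masking molecular disagreement even at equal costs. Unrelated sponges may also cluster by sequence length. Steps 2 to 4 matter most.

1. Fit sequences to secondary-structure templates within groups, then between groups. Fold doubtful stretches with Mfold or RNAalifold and look for compensatory substitutions, which confirm stems.
2. Load regions that align reliably throughout as prealigned, retaining gaps as a fifth state and using equal costs. This usually protects most sites from being rearranged.
3. Give each uncertain loop, variable stem or slipped pairing its own unaligned fragment. Join variable stem tips to their terminal loops, since bases move between them.
4. Separate alternative structures and insertions in different helices, to prevent false matches. Score each helix's presence as one character, and omit the bases of novel helices that have no counterpart.
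5. Search all partitions together with morphology weighted one, matching the sequence costs.
6. If comparing cost schemes, alter sequence costs only in uncertain fragments. To maintain balance, weight morphology by molecular tree length under that scheme divided by molecular length under equal costs. Choose the lowest incongruence: (combined length − sum of separate partition lengths) / combined length.
7. Report Bremer support, because resampling whole fragments is not comparable with resampling sites. Neither reflects alignment uncertainty.
8. Run fixed sites, all sequences and morphology separately. Repeat the combined search unconstrained and, if available, with another morphological matrix. Strong molecular clades that vanish as implied alignments change suggest morphology is steering. Shorter unconstrained trees are no better for being shorter, since freedom lowers cost.

These checks matter because the procedure has had little testing, and that concerns stability rather than accuracy. Structural errors become permanent, and uncertain fragments remain open to morphological influence.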